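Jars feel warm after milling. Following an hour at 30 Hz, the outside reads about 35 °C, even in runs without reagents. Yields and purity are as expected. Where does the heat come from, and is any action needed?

That's normal, and no action is needed. Most of the balls' energy ends up as heat through impacts and friction, with a little more coming from the motor, so the jars warm up without any reaction. A reading of 35 °C after an hour at 30 Hz is modest. The inside will be somewhat warmer, but your results show the chemistry tolerates it.

Do avoid further runs with balls in an otherwise empty jar, since uncushioned impacts wear both. If you later mill something volatile or heat sensitive, pause for five minutes every 10 to 15 minutes and let the jar cool before opening.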